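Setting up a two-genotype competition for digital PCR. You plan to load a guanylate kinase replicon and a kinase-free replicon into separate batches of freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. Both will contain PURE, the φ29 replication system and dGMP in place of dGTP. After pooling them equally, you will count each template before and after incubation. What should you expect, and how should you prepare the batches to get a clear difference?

Expect both counts to rise. Kinase-free DNA cannot replicate alone here, but it replicates substantially beside producer liposomes, despite separate loading and the charge on nucleotides. The producers still win, by a reduced margin.

Make both batches with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25/8.5/1.5/30 mol%. Use freshly coated beads, since more than two days at −20 °C can compromise reactions made with cholesterol-containing beads. In a 1:1 pool, this membrane roughly doubles the ratio of active to inactive amplification. Some sharing persists, so run the competition with cholesterol and allow for a rising kinase-free count.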